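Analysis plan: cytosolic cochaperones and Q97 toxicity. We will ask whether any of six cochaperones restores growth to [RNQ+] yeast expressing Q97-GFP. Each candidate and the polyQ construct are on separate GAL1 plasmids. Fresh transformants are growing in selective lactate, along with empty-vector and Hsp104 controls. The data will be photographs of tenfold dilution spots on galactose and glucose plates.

The usual approach, spotting straight from lactate and ignoring stray colonies, misses suppressors because Q97 aggregates before they can act. Even Hsp104 may give only scattered colonies. We will therefore also grow part of each culture overnight in selective 2% galactose, equalize densities and spot both sets. Hits must grow uniformly and reproducibly after this preculture while identically treated empty vector stays inhibited. In the direct spots, we will count colonies against empty vector. A recurring excess supports suppression, probably through gradual loss of Rnq1 prion seeds.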